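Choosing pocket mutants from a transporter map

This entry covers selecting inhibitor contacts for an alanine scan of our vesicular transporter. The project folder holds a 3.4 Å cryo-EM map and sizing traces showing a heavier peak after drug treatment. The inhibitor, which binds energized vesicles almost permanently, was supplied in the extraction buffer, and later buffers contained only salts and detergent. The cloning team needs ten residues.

A hasty list could assign drug contacts to an empty pocket in the wrong conformation, because even tenacious inhibitors can be absent after purification.

1. Treat purified transporter with excess inhibitor, initially 100 µM for two hours on ice. Binding need not require energized membranes.
2. Screen the heavier peak for host proteins by mass spectrometry. Its position cannot certify occupancy or oligomerization.
3. Collect a new map and compare pockets, because findings differ among labs.
4. Choose residues only around supported ligand density, so the mutants test observed contacts.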